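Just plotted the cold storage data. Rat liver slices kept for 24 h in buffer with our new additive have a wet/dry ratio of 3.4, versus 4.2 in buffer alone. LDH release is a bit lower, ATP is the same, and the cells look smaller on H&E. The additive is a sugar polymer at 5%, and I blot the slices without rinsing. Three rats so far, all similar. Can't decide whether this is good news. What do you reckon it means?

I reckon it is modestly good news: the additive is probably preventing cold swelling. Fresh rat liver has a wet/dry ratio of roughly 3.2 to 3.6, so your treated slices look near normal and the controls waterlogged. Cold slows the sodium pump, and a solute that stays outside cells can oppose the resulting water uptake. That fits the smaller cells and needn't change ATP.

Some of the gap could be retained polymer adding dry weight. Even if the 5% solution penetrated all the tissue water, though, it would only bring 4.2 down to about 3.8. Keep blotting consistently, since rinsing in plain buffer could restart swelling. True shrinkage is less likely, and fresh tissue from the same liver, weighed before it touches buffer, will settle that.

What you haven't shown yet is better survival, because much cold injury only appears on rewarming. With the next rats, rewarm both groups in oxygenated, additive-free medium at 37°C for two to four hours, then compare ATP, LDH release and urea production with fresh slices. Normalise to protein, and spike the polymer into a known LDH sample to check for assay interference.

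Better recovery would mean real protection, and would be worth benchmarking against UW solution. Equal recovery would suggest that it controls swelling alone at 24 hours, so try 48 before dropping it.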